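To learn whether particular neurons control sleep, researchers give them an engineered channel that silences them when the mouse receives ivermectin. High doses, however, keep mice awake even without a working channel, so the neurons can be credited with promoting sleep when they don't.

Microbiologists add catalase to honey to destroy peroxide, and count the lost antibacterial activity as peroxide's share. But catalase can also weaken another antibacterial ingredient, methylglyoxal, making that share too large. Each tool reaches the outcome by a second route.

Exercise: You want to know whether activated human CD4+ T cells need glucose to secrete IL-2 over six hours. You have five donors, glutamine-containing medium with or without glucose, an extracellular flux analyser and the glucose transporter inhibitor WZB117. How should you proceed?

Solution: WZB117 corresponds to ivermectin or catalase, and its likeliest second route is respiration. Any IL-2 lost that way would be miscounted as a need for glucose. Ivermectin has a usable middle dose, but WZB117 may have none: oxygen consumption can fall from 1 µM, probably off-target, whereas glycolysis stops only around 100 µM.

Published experience is mixed, so check your cells. Without glucose, inject vehicle or 1, 5, 12.5, 25, 50 or 100 µM and record for 25 minutes. A respiratory drop now cannot reflect blocked glucose import. Add glucose to 1 g/L and compare the rise in acidification. Unless some dose strongly suppresses that rise with respiration and viability intact, answer the question by removing and restoring glucose.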